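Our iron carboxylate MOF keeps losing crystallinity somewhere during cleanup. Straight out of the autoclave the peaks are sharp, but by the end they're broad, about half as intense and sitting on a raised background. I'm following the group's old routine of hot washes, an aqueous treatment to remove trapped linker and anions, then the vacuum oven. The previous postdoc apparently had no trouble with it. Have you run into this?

This is a familiar problem with iron carboxylates, and my first suspect is the aqueous treatment. Broader, weaker peaks on a raised background suggest partial conversion to amorphous material.

To find the step, save a little solid after each stage and scan it with identical settings, including damp and dried portions of the final wash. The likely causes, in order, are these:

- The aqueous treatment may be too harsh. Fluoride, if you use it, pulls iron out, while base converts it to oxyhydroxide. Check the pH and recipe, then try a quarter of the concentration for 30 minutes at room temperature and rinse immediately.
- Drying straight from water may collapse the pores. Exchange into ethanol three times, evacuate at room temperature, then warm slowly to 80 to 100 °C.
- The hot washes may be hydrolyzing the framework. Shorten them and use ethanol at about 60 °C.

If the framework is flexible, like MIL-53 or MIL-88, resoak the dried powder first, because peaks that recover indicate reversible breathing.

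Should even mild aqueous treatment cause damage, use warm DMF followed by ethanol, and follow the free acid band near 1700 cm⁻¹ once the DMF is gone. Some anions balance the framework charge and cannot simply be washed out. The postdoc's notebook is worth checking too, since actual times and concentrations often differ from the written routine.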